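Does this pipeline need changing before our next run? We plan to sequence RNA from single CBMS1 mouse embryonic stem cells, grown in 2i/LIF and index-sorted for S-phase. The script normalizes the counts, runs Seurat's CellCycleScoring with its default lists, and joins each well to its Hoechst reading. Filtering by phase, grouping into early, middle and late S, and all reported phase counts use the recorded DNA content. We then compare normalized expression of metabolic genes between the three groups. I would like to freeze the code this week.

Best answer: You can keep it as it is.

There is a real problem close to your setup. When CBMS1 cells in 2i/LIF are verified as S-phase by their DNA and scored alone, Seurat's defaults call most of them G1. The few S calls mark early S, and the few G2/M calls mark late S. G1 is simply the label given when both scores are negative, and no G1 markers are consulted. A script that kept only the cells labeled S would therefore throw away most of a good sample.

What settles your case is that filtering, grouping and reporting all use recorded DNA content. Follow the data through each step:

1. Normalize the counts as usual. This happens before scoring and takes nothing from it.

2. Let the scoring run. It adds S.Score, G2M.Score and Phase to the metadata without changing expression values or removing cells. Expect many G1 entries in the Phase column.

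3. Join the wells to their Hoechst readings and apply your DNA filter. A cell with S-phase DNA content stays in, whatever its RNA label says.

4. Form the early, middle and late groups from those same readings. Group membership is then independent of both scores.

5. Compare the metabolic genes between groups. You are using normalized expression, with no step that regresses out the scores, so they have no route into this comparison.

6. Report the phase counts from DNA content, as planned. If a colleague opens the object and notices the G1 labels, those labels alone give no reason to drop cells or question the sort.

The mislabeling does harm when something downstream relies on it, and none of your results reads either the scores or the labels. You have no need to replace the gene lists or add any sequencing for this comparison. Freeze the code and run your plates.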